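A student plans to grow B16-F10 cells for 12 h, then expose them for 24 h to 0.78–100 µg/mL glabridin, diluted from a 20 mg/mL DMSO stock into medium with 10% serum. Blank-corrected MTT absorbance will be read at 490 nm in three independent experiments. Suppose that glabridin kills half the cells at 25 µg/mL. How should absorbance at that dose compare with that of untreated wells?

I'll start with what else enters the well. Reaching 25 µg/mL from 20 mg/mL is an 800-fold dilution, leaving 0.125% DMSO. Appreciable toxicity over 24 hours generally takes roughly 1% or more, so I expect little from the solvent at this dose. The top dose carries 0.5%, where a matched vehicle well is more useful.

Next I wonder whether glabridin, being phenolic, could reduce MTT itself and disguise the killing. At about 324 g/mol, the dose is 77 µM, against roughly 1.2 mM MTT in a typical assay. It would need to react efficiently to rival the cells, which continually regenerate reducing equivalents. Its resorcinol ring is a much weaker reductant than a catechol, and removing the treatment medium would lower its contribution further. I expect this to be small.

Could the signal saturate? With a doubling time of roughly 15 to 20 hours, the controls expand about three- to fivefold over 36 hours. A usual seeding of a few thousand cells per well should remain in the useful range. Reading at 490 nm is off the formazan peak, which lowers sensitivity but preserves proportionality.

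I therefore expect blank-corrected absorbance at 25 µg/mL to be about half that of untreated wells, for example 0.4 against 0.8. It could be somewhat lower if the survivors also grow or metabolize more slowly.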